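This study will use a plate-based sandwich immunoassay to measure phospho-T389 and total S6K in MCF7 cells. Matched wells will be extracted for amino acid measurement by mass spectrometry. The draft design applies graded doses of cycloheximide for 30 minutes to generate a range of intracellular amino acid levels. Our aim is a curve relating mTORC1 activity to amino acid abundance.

The primary curve will come from wells given amino acids directly, with no translation inhibitor. Increasing cycloheximide doses would progressively cut replacement of NPRL2, a subunit of the mTORC1-inhibiting GATOR1 complex. The wells richest in amino acids could then be the poorest in NPRL2, exaggerating the slope regardless of the detection instrument.

Cells will first spend 50 minutes in amino acid-free medium with dialyzed serum. They will then receive a mock addition or graded amounts of a warmed, pH-neutral mixture including glutamine, up to normal medium concentrations. Glucose and serum will be identical throughout. We will lyse at 10 minutes and plot phospho-T389/total S6K, relative to mock wells, against measured amino acids.

Any cycloheximide arm that is retained will be analyzed separately:

1. We will harvest drug and vehicle wells at 0, 5, 10, 15 and 30 minutes for both assays and an NPRL2 immunoblot.
2. We will verify the antibody using depleted cells, or tag the endogenous gene if detection fails. NPRL3 is stable and cannot serve as a proxy.
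3. We will regress the natural logarithm of loading-normalized NPRL2 on time and calculate its half-life as −0.693/slope.
4. We will seek times when amino acids and phosphorylation have increased but NPRL2 has not yet declined. If none exist, the arm will be described only as a response to translation inhibition. If some do, we will still acknowledge other labile inhibitors, such as REDD1.

We will not use proteasome inhibition as a rescue, because it moves NPRL2 into the nucleus and reduces amino acid recycling.

No numerical adjustment for NPRL2 loss is planned. The working half-life of about 15 minutes rests on heavily overexpressed, tagged protein in a single line, and may differ for native protein or during starvation. The link to activation is correlational, and amino acid buildup may still explain part of the drug's effect.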